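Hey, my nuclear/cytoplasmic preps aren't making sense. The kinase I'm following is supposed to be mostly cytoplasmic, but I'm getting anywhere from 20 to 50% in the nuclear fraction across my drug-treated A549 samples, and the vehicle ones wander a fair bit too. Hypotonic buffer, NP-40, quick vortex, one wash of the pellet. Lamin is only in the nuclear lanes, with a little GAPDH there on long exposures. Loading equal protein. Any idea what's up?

My bet is variable cytoplasmic carryover, exaggerated by loading equal protein. The nuclear fraction contains much less total protein, so equal micrograms represent several times more cells in that lane. If the cytoplasm yields four times as much protein, a kinase that's really 10% nuclear looks about 30% nuclear. You can check today by multiplying each band's signal by that fraction's total yield over the amount loaded, then recalculating. From now on, load equal cell equivalents.

The wandering vehicles point to the prep too. A quick vortex and one wash can leave unbroken A549s, plus ER and cytoskeleton stuck to the nuclei. GAPDH is soluble and washes away easily, so it can look fine while those remain, and lamin only tells you that nuclei stayed out of the cytoplasm. Reprobe for calnexin and a keratin or vimentin. Some will always come down with nuclei, but if either tracks your kinase across samples, that's your likely culprit.

Next time, run three identical vehicle dishes at matched confluence. Swell for 15 minutes on ice in at least ten pellet volumes, add NP-40 to 0.5% and vortex for a timed 10 seconds. Check with trypan blue for over 95% free nuclei, adding a few Dounce strokes if cytoplasm still clings. Spin at 500 to 800 g for five minutes, then wash twice, the first time with 0.1% NP-40, and move to a fresh tube. Dissolve the pellet in SDS buffer and sonicate so extraction is consistent. Work in small batches, since nuclei leak protein while they wait, and keep a whole-cell sample to check that the fractions add up.

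If the replicates still wander, spin the nuclei through a sucrose cushion or switch to confocal immunofluorescence with a knockdown-validated antibody. If they tighten and the drug effect remains, it may be real translocation, but confirm by imaging, because drugs can also change how easily cells lyse.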